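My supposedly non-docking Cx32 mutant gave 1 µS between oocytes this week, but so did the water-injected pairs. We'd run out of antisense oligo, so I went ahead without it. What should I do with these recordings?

Keep the files, but leave the whole batch out of your docking analysis and repeat it with antisense. The 1 µS is almost certainly endogenous Cx38, given that the water-injected pairs coupled just as well. It gives you no reason to think the mutant docks, but that much background could hide weak coupling, so it can't show that the mutant is silent either.

Don't subtract the water value, because Cx38 coupling varies too much between pairs. If you recorded voltage steps, overlay the normalised mutant and water traces, as matching gating would support Cx38. If wild-type Cx32 ran alongside and gave far higher conductance, you can also note provisionally that the mutant is strongly impaired. Log the batch as excluded for a failed negative control.

Once the oligo arrives, inject your usual dose (around 10 ng per oocyte is a reasonable starting point) one to two days before the cRNA. Run mutant pairs, wild-type pairs and antisense-only pairs from the same frog, adding mutant against wild type if that matters to your claim. Keep the time between pairing and recording constant, since conductance builds with contact time. Aim for six to eight pairs per group from each of two or three frogs.

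Record the antisense-only pairs first, and carry on if they are below about 0.05 to 0.1 µS. If they still couple, allow another day for knockdown or try another frog. If they are clean and the mutant still gives 1 µS, resequence the template and remake the cRNA before concluding that it docks.

While you wait, check that the mutant reaches the surface by biotinylation or immunostaining, because a trafficking defect would also give you silent pairs.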